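Dear student,

A microscopist naturally assumes that an image focused on a cell's underside reports only that membrane. Yet a tension probe reads high around the outline even where the cell isn't advancing, probably because upper membrane intrudes into the optical slice.

A biochemist may similarly treat the liquid from gently opened, centrifuged cells as pure cytosol. It still holds small vesicles, whose contents swell the estimate of free protein. Both risk measuring next door's material as their own, which brings me to your plan.

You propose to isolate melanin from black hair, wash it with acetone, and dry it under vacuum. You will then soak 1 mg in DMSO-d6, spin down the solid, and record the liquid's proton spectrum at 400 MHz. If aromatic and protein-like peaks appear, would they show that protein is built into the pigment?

Your evidence would be that they purify together, but close neighbours do that too. Hair protein fragments could accompany the granules as vesicles accompany cytosol, making you overstate incorporation.

I can only suspect this for hair. With washed neuromelanin, just 5% or so dissolves, and loose compounds in the first extract mimic pigment, including an aromatic peak at 7.2 ppm. Withhold your assignments, therefore, and adapt that pigment's procedure. Stir very slowly for 48 hours in 0.7 mL, skipping sonication, and start with 8,000 water-suppressed scans. Re-extract the same pellet two or three times and measure diffusion. Treat fading or unusually fast peaks as likely contaminants, and report slow, persistent ones as suggesting attachment without proving it.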